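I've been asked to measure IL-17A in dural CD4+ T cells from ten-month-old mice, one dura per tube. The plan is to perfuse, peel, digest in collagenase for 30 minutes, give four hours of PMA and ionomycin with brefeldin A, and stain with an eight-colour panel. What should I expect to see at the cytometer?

Blood T cells are the obvious worry, but perfusion should clear most of those. I'm more struck that we pull a tissue apart and immediately ask its cells for hours of hard work. Cells react to preparation, so they can enter an assay already stressed, and then survive or perform worse than they otherwise would. RNA sequencing has this trouble: even tissue dissociated on ice switches on heat shock genes, which can be mistaken for its native expression.

For us, the preparation is digestion and the hard work is stimulation. So I expect poor viability and a thin CD4 gate, which I might have blamed on the mice's age. With 100 survivors, a 10% result carries three points of counting error. Selective death could shift it too, though I can't say which way.

Dura is reported to give substantially better viability when stimulated whole and digested afterwards, possibly because digested cells tolerate the drugs badly. That is one laboratory's unquantified observation, so I'll first compare viability and absolute live CD4 counts in both orders on a few matched duras. For the reversed order, I'll put each intact dura in RPMI with 10% serum, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A for four hours at 37°C. Only then will it get its 30 minutes in collagenase D and DNase I.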